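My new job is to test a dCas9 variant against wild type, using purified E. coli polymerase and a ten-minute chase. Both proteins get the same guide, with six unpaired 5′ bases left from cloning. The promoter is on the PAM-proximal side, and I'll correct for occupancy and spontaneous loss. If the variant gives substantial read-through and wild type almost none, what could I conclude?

Those spare bases catch my eye. When a pairing is stripped from one end, slack at that end probably eases the start. Could I be measuring sensitivity to a tail and calling it a weak protein?

That would need polymerase to arrive at the guide's 5′ end, the PAM-distal side. There, an unpaired extension increases read-through, while one bridging to the displaced DNA strand reduces it. My polymerase comes from the opposite side, where these changes don't affect the block. I could conclude that the variant is the weaker PAM-proximal barrier under these conditions. I'll use the guide as it is.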